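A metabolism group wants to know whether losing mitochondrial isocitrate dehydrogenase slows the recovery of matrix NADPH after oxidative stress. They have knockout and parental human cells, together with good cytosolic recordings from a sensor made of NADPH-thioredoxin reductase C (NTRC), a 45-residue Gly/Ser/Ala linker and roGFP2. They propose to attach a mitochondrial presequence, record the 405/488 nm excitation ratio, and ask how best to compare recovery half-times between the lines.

The half-times describe the matrix only if the sensor gets there. With its present linker, this fusion can fluoresce in the cytosol despite a presequence, and cytosolic recovery could hide a real mitochondrial defect.

First rebuild it as the cytochrome c oxidase subunit 8 presequence, complete NTRC, a 30-residue Gly/Ser/Ala linker and roGFP2. Shortening permits mitochondrial accumulation while preserving the NADPH response, whereas stronger presequences are an untested fix. The evidence is qualitative and covers two linkers, so image both lengths, with the same presequence, against a mitochondrial marker in both lines.

Confirm that the localized variant senses NADPH by testing purified dimer and perturbing cellular supply. Include a control with the same linker and all four NTRC active-site cysteines changed to serines, because peroxide and dithiothreitol affect roGFP2 even without active NTRC.

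Then calibrate by full reduction and oxidation within mitochondria, and record time-matched untreated cells to reveal drift. Measure the time from peak oxidation to halfway back to baseline, and compare it between lines across independent experiments.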